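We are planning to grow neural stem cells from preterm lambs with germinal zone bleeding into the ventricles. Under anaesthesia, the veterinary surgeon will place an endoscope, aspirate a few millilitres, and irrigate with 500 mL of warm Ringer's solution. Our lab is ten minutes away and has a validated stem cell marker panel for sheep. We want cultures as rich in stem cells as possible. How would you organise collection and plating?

Your procedure produces two different materials: fluid that has stood against injured tissue, and fluid that has only passed by. Where cells are shed gradually into a closed space, the first withdrawal may carry off much of the accumulated stock, leaving relatively few for the washes.

That is probably what happens in preterm human infants, whose lavage gives cultures with less than half the CD133-positive proportion of their initial CSF, even after three passages. The human evidence is limited, and for lambs this is only a suspicion. If it holds, collecting everything in one bottle would lower your purity, and you might blame the species or the medium.

Start your main culture from the undiluted aspirate alone. Have it drawn with minimal suction before any Ringer's enters, then capped and labelled. Borrow the human spin of 370 × g for 10 minutes, and plate on Matrigel. For your first few lambs, also grow the irrigation fluid in separate flasks, and run your panel on both at passage 3. If sheep resemble infants, each animal's aspirate should give the richer culture.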